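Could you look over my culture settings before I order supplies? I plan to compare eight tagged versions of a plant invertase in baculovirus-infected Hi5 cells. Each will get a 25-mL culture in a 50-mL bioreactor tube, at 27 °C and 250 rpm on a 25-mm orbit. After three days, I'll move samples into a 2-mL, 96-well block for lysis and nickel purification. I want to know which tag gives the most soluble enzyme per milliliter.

Each yield will reflect both the construct and how well its cells fared during expression. When that stage takes place in round-well, U-bottom deep-well plates, Hi5 can sink at speeds under 1,200 rpm on a 3-mm orbit, and growth may suffer. Your cells, however, will grow in bioreactor tubes and only enter the block after harvest. Hi5 expression cultures do well in those tubes at exactly the volume, speed and orbit you propose. Infect all eight from one cell suspension, shake at 250 rpm, and compare soluble yields on day three.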